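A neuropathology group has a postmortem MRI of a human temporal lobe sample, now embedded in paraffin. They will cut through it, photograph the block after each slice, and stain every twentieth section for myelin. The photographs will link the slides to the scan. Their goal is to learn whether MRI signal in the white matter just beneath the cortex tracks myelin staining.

**1. What must the photographs show for this correlation to be trustworthy?**

They must locate the gray/white boundary in the cutting plane, or cortical voxels may be paired with white matter histology. Face-on pictures include deeper tissue seen through the wax. Imaging the reflection exactly at Brewster's angle isolates the surface, but gives faint anatomy covered by knife lines, probably because the wax reflection overwhelms the tissue signal.

**2. How should the group obtain suitable pictures?**

Place a broad, uniform lamp and a camera with a telecentric lens on opposite sides, each at arctan(n) from the normal, about 57° for wax of refractive index n. Keep the block's long axis horizontal and pass s-polarized light through a polarizer.

The decisive step comes once gray and white matter are exposed. Leaving camera and polarizer untouched, raise the lamp a few degrees and aim it down at the block. Compare several offsets on that face, and lock the one with the best contrast and negligible buried tissue. Tolerate some stripes, since going far enough to erase them restores show-through. Identify gray and white matter anatomically, because their brightness can swap. The evidence is qualitative and no standard offset exists, so this comparison is essential.

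**3. How do the pictures then connect slides to MRI?**

Photograph a grid in the cutting plane and fit an affine correction for foreshortening. Align frames by translation along the microtome's travel only. Try normalizing columns against their neighbors and masking the stripes' Fourier band while sparing the center, each with median filtering, and keep the cleaner output. Inspect orthogonal views for depth smearing and compare boundaries with the stains.

Register MRI to the stack nonlinearly in 3D using modality-independent neighborhood descriptors, then match slides in 2D. Inspect the cortical boundary before sampling, since good overall overlap can hide local errors.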